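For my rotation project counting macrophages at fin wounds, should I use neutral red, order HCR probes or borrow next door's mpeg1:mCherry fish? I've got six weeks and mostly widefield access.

Borrow the mpeg1:mCherry fish. The fin is thin enough for widefield counting, there is no staining to optimise, and you can follow the same larva over time. Ask next door for embryos or a weekly cross from their adults, and check now that your work is covered by the relevant animal approvals. You could have your first counts within a week or so.

Sort for fluorescence at 2 to 3 dpf, then amputate under tricaine at 3 dpf, just beyond the notochord. Recover the larvae at 28.5°C and image at 6 hours, adding 24 hours if you want to see whether the cells persist. Use a 10x or 20x objective with a Texas Red or mCherry filter, taking a brightfield image and a short stack at about 5 µm steps. Count blind within 200 µm of the cut, aiming for 15 to 20 larvae per group in each of three clutches. Spend the first week or two practising consistent cuts, then allow three for experiments and the remainder for analysis.

The gl23 mpeg1:mCherry line can also label some neutrophils, inflating counts at 6 hours. If mpx:GFP adults are available, cross to them, image both channels and score cells filled with both colours as neutrophils. Otherwise, report your counts as mpeg1-positive cells.

Neutral red is the best fallback if the fish won't lay or the fluorescence is too weak on your microscope. It is cheap and needs only brightfield. Stain live larvae at 2.5 µg/mL for about 4 to 6 hours in the dark, then rinse. It labels lysosomes, so it can miss macrophages that take up little dye, and treatments affecting lysosomes can distort your counts.

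HCR is the better choice if you need fixed samples or want to ask what the macrophages express, for example by pairing mfap4 with tnfa. Delivery, optimisation and a three day protocol could take up half your rotation, so I'd only add it if someone nearby already has it working.

Before the first cross, ask whether the adults are heterozygous. If so, only half the embryos from an outcross will be fluorescent, and you'll want to collect twice as many, or four times as many when combining two heterozygous reporters.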